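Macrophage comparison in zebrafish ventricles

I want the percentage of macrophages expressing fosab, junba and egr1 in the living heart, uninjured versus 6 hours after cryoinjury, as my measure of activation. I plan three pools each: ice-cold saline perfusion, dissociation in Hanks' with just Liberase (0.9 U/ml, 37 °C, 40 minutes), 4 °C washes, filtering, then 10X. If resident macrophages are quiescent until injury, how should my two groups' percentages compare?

Warm enzymatic dissociation was developed to recover viable cells, largely from mammalian tissues, for culture or identification by fairly stable markers. It assumes that the measured property survives digestion and that 37 °C is physiological. Neither holds here. The transcripts of fosab, junba and egr1 rise within minutes of stress, and zebrafish normally live near 28 °C. Forty minutes at 37 °C therefore combines heat shock with matrix breakdown and signals from damaged neighbours, while transcription remains active.

To distort the comparison, the procedure need only raise these transcripts above detection in a substantial share of resting macrophages. That is likely, since the digestion spans their usual peak of induction. Cold perfusion cannot prevent this, and cold washes preserve what has already been made. Identical handling does not cancel the error either, because a cell already scored positive cannot become more positive, and resident and recruited cells may respond differently.

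Even if resident macrophages are quiescent in vivo, both groups will probably show high percentages, with a compressed or absent injury difference. Neither percentage would describe the living heart. Include a transcription inhibitor such as actinomycin D or flavopiridol from perfusion through digestion, or use a cold-active protease on ice, or nuclei from snap-frozen ventricles. For the percentage itself, the most direct measurement is HCR or RNAscope for these genes with a macrophage marker such as mfap4 in immediately fixed hearts, where a true low baseline and injury-induced rise could be seen.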